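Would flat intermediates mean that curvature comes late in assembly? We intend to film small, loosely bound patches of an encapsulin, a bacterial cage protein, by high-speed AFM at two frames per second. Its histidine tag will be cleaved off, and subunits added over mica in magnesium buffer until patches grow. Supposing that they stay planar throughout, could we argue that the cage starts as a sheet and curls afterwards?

Your intermediates will be growing on an adhesive template. When subunits are attracted to a floor about as strongly as to each other, they can spread along it at angles that they would not adopt in solution.

Mica with magnesium could be such a floor, in which case your planar stage would be a product of the experiment. Microcompartment hexamers mounted that way can lose visible curvature, probably through direct adhesion. Encapsulins are a different family, so treat this as something to check.

Make a second film with the tag and linker retained as a flexible cationic tether, first checking that the tag is exposed on a face that can reach the mica. Start with 50–100 ng at pH 6.5 and no divalent cations, provided that your protein assembles in that buffer. Profile separate patches frame by frame. If they curve while still small, your flat intermediates depend on the preparation and cannot establish late curling.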